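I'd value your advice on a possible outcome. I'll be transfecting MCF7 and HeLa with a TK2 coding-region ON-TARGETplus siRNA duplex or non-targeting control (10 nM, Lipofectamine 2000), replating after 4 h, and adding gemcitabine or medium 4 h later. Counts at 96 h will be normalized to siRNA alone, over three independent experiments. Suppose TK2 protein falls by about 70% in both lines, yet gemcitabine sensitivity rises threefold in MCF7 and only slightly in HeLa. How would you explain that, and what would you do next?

Similar knockdown makes poor delivery to HeLa an unlikely explanation, but equal percentage losses need not have equal effects. TK2 phosphorylates deoxycytidine, feeding the dCTP that competes with gemcitabine and inhibits its activation by dCK. A line that obtains more dCTP by de novo synthesis, or retains enough TK2, would barely respond.

If that interpretation proved wrong despite good controls, the likeliest blind spot would be an unintended target of your single duplex. Neither the non-targeting control nor the TK2 blot would reveal it, and normalizing to siRNA alone removes growth effects but not drug interactions. However, it would have to shift sensitivity threefold despite the modified chemistry and modest 10 nM dose. That is possible, but less likely than an effect through an enzyme already connected to gemcitabine metabolism.

My working explanation would be that MCF7 depends more on TK2 for gemcitabine tolerance than HeLa does. Next, confirm the MCF7 shift with a non-overlapping duplex or rescue it with TK2 carrying silent changes in the target site. Then compare absolute residual TK2, dCK and dCTP in both lines. I would expect dCTP to fall more in MCF7, while deeper depletion would show whether HeLa simply had TK2 to spare.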